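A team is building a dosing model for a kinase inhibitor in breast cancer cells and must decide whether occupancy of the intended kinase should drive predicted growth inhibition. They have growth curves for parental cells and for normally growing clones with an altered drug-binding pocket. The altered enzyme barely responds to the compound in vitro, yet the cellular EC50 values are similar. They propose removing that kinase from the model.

The decision depends on what determines R = EC50(mutant)/EC50(wild type). Take a simplified model in which growth halves when a phosphorylation signal falls by a fraction d.

In wild type, let the target supply the whole signal and be half inhibited at concentration K. The loss at concentration c is c/(c + K), giving EC50 = Kd/(1 − d).

A gatekeeper substitution may weaken the enzyme as well as protect it. Suppose a backup now supplies a fraction b of the signal, keeping growth normal, and is half inhibited at concentration L. With a fully resistant target, the loss is bc/(c + L). For b greater than d, EC50 = Ld/(b − d), so:

R = (L/K)(1 − d)/(b − d).

Greater reliance on a drug-sensitive backup lowers R, potentially to one or below, although the drug acts entirely on-target in wild type. The experiments must therefore probe b and L.

1. Measure drug-free phosphorylation of a separate substrate per amount of enzyme, since lost activity creates the need for a backup. Choose the most active resistant substitution.

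2. Test inhibitors against paralogs and coexpressed pathway kinases, taking small gatekeepers first.

3. Run full curves on wild type and independent clones. Alongside the original compound, use a selective backup inhibitor to expose increased b, a backup-sparing target inhibitor that the mutant resists to make L large, and an unrelated drug to detect general sensitivity.

4. Calculate confidence intervals from log ratios across independent experiments, resolving 1.5-fold shifts.

5. Read resistance specific to target inhibitors as support for keeping the kinase. Hypersensitivity restricted to compounds that hit the backup supports compensation, which leaves the kinase's role undecided.

Compensation has only narrow, indirect support. Before changing the dosing model on an ambiguous result, measure substrate phosphorylation in treated cells and test whether restoring full activity removes any hypersensitivity.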